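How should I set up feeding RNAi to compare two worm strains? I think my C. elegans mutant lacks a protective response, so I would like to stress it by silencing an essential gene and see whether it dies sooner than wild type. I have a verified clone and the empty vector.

Most people reach for 1 mM IPTG to get maximal silencing, but that can overwhelm both strains and give a false negative. Aim for partial knockdown. Try 0.1, 0.25 and 1 mM in your cultures, with plates to match, and feed from late L4. Keep whichever takes about 15–20% off wild-type lifespan. This is only a rule of thumb, so test a second dose too, and recalibrate for every clone. Then compare the strains by log-rank test and by their percentage losses relative to similarly induced vector controls.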